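Keep only the moments when grid cells fire hardest, and their recorded activity traces a clearer torus, or doughnut, than a rhythm-free simulation does. Sample randomly, and the simulation wins. Strong firing probably marks reliable rhythms in the brain but chance fluctuations in the model. Thus a rule applied evenly can still choose the winner.

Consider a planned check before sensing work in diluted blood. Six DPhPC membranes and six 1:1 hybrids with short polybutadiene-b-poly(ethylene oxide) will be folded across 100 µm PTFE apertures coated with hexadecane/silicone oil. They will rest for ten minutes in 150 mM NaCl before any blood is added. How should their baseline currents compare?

Again, unlike candidates pass through one processing step, and will be scored partly on their fit to it. The coating corresponds to the sampling rule, and seal quality to the clarity of the torus. Expect the hybrid to pass more current, which could lead us to abandon the membrane better able to withstand blood.

The analogy cannot supply that direction. It rests on a report, without magnitude or mechanism, that this hybrid leaks with hexadecane/silicone oil but seals with hexadecane alone. DPhPC tolerates both.

We therefore coat all twelve apertures with 4% v/v hexadecane in pentane, using silicone-free equipment, and allow two minutes' drying. Each membrane should meet a target of under 0.1 nS before it sees blood.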